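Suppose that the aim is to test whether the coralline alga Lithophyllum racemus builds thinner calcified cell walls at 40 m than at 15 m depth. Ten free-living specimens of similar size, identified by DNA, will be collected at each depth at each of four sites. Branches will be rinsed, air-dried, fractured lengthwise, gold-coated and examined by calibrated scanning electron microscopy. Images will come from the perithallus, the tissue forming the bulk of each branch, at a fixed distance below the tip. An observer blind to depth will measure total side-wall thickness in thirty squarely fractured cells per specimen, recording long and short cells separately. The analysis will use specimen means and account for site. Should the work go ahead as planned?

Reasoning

A wall can look thicker simply because it has been broken obliquely, since apparent width rises as one over the cosine of the angle away from a square cut. A ten-degree error adds only about 1.5%, however, and measurement is restricted to squarely fractured cells by an observer blind to depth. The remaining error should be small and similar in both groups. Preparation is equally unlikely to create a difference, because calcite walls barely shrink on drying and the gold adds a thin layer common to all specimens.

Growth banding could matter more. Long and short cells can differ in calcification, so a change in their proportions could shift a pooled average even if neither type had changed. Slower growth at 40 m would also mean that tissue at a fixed distance below the tip is older, and perhaps formed in another season. Recording the two cell types separately allows like to be compared with like, while variation in growth among forty specimens per depth should spread the sampled tissue across seasons. Walls calcify largely as the cells form near the surface, which limits the effect of age itself.

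A lookalike species becoming more common in deep water would also mimic a depth response, but DNA identification removes that possibility. Matching specimen size and sampling the same tissue further limit differences in what is being compared.

Finally, variation among individuals or sites could obscure real thinning. Averaging thirty cells reduces measurement noise, and using specimen means avoids counting those cells as independent replicates. With forty specimens per depth, the standard error of the difference is about 0.22 of the between-specimen standard deviation, so a consistent effect of roughly two-thirds of a standard deviation should usually be detected. Sampling both depths at every site keeps overall site differences out of that contrast.

None of these concerns is likely to distort the comparison, and confidence in the design is high. The work should go ahead as planned.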